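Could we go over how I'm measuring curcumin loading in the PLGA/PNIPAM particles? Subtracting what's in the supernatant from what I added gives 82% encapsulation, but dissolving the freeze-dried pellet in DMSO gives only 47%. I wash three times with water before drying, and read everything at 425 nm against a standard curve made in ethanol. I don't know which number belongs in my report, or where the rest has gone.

Report the direct measurement, since it reflects what your washed particles contain, but treat 47% as provisional until you've recalibrated. The 82% counts any curcumin missing from the supernatant as encapsulated, wherever it actually went.

There are four likely contributors to the gap, roughly in this order:

- The washes remove loosely bound curcumin and small particles that fail to pellet. Assay all three, and spin harder or longer if they look hazy.
- The ethanol curve doesn't suit either sample. Curcumin absorbs more weakly at 425 nm in water, inflating the indirect figure, and its peak shifts in DMSO. Use DMSO standards for the pellet, and dilute supernatants and washes to 80% ethanol with matching standards.
- Curcumin precipitates or sticks to the glassware, tubes and stir bar. Rinse these with ethanol and assay the rinse.
- Some degrades, especially in light or at neutral to alkaline pH. Use foil, keep the water around pH 5 to 6, and read promptly.

The quickest check is to make a DMSO curve, at about 0.5 to 6 µg/mL, and reread a fully dissolved sample against drug-free particles in DMSO. Spike some of those blank particles with known curcumin too, aiming for 90 to 110% recovery. If you dissolved only part of the powder, check that you scaled up to the whole recovered mass.

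On the next batch, add up the curcumin in the supernatant, washes, rinses and pellet, and weigh the dried product. Recovering only 57% of your particles would by itself turn 82% into 47%. If the total stays well below 90%, use HPLC to look for degradation.

In the report, give encapsulation efficiency (curcumin recovered in particles over curcumin added), loading (curcumin mass over dry particle mass) and particle yield. If you can't repeat anything, quote 47% as an estimate and state that it used ethanol standards.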